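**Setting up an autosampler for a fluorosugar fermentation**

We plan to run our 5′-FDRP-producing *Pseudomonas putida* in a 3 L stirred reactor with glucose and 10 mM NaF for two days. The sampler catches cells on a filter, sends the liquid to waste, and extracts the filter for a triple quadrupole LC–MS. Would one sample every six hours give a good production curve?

**Best answer**

That curve would lie close to zero and tell you a productive reactor had failed. Your waste line would be carrying off most of the 5′-FDRP, which accumulates in the liquid and barely shows in cell extracts.

Route the filtrate to a chilled collector. Six-hour spacing is fine, provided you add a sample before the fluoride goes in. Analyze filtrate, any rinse and the filter extract separately, and spike them to determine recovery. Add the corrected amounts and divide by the volume of broth sampled to get your titer. At 1 g/L of dry cells, expect less than micromolar product, so calibrate accordingly.

Don't take a healthy biomass trace as proof that the cells are sealed, either. A day at your NaF concentration harms their membranes even when growth looks normal. I strongly suspect that leaky cells account for some of the release, and I wouldn't rule out transport from intact ones.

Replumb the sampler before you inoculate, and treat the filtrate as your principal sample.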